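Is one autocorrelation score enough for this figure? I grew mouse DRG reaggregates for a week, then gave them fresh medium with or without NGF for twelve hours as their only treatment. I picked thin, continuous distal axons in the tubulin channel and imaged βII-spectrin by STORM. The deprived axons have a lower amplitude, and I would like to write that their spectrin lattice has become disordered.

Yes, that reading is sound. Amplitude becomes ambiguous when stretches of axon lose spectrin altogether, as happens with 10 µM jasplakinolide or during later fragmentation. Coverage then needs its own measurement. Your cultures received no stabilizer, and twelve hours of withdrawal disorders spectrin while leaving its coverage unchanged. Your distal fields also avoid the weaker pattern that healthy proximal axons can show.

Go ahead and average the autocorrelation curves within each axon, take the peak near 190 nm minus the trough near 95 nm, and report the decrease as a loss of order.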